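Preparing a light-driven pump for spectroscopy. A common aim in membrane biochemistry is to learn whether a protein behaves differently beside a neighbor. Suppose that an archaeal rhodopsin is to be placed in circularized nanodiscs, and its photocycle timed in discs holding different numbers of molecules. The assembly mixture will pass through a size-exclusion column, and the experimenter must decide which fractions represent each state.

Hold every disc peak as a separate sample, and establish its copy number before giving it a name. Single-particle cryo-EM offers a direct count. An inexpensive first estimate comes from removing protein-free discs and running each sample on SDS-PAGE with calibrated amounts of pump and scaffold. If P and S are their molar amounts, the mean copy number is 2P/S, since a disc contains two scaffold molecules. Thus 15 pmol of pump with 30 pmol of scaffold would indicate an average of one.

Simply ranking the peaks is unsafe because the column responds to a particle's hydrodynamic size. Human VDAC1 illustrates the difficulty. In cMSP1D1 discs containing DMPC and DMPG, two copies elute from Superdex 200 later than one, at about the volume where the smaller cMSP1D1ΔH5 delivers mostly single copies. Neither that order nor the conventional one can be taken for granted with an archaeal pump.

Repeat the count whenever the scaffold changes, even if the peaks overlay, and group the photocycle measurements by the number of molecules counted.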